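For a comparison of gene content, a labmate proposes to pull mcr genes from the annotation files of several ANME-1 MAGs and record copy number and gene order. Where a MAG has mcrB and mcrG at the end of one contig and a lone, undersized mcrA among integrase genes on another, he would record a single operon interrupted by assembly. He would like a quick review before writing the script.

Search the unannotated DNA beyond mcrBG for mcrA before joining any of these genes into an operon. In a number of ANME-1 MAGs, that stretch contains an additional mcrA fragment, presumably dropped during gene prediction because it runs off the contig. A script that reads annotation files will never see it and will assign the integrase-flanked gene to the operon.

For each such MAG, have the script save the short gene's length and neighbors, then cut out the sequence from mcrBG to the contig end. Compare that sequence with an intact mcrA of about 1.7 kb, by nucleotide alignment or six-frame translation. Finally, map both the hit and the short gene onto the intact gene's coordinates.

Complementary pieces that each reach a contig end fit his single operon. Pieces that repeat the same coordinates in different surroundings should be entered provisionally as a full-length operon copy and a separate truncated copy, allowing for a bin that mixes strains. Where the contig stops too soon for a comparison, he should leave the count open and keep the genes unjoined.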